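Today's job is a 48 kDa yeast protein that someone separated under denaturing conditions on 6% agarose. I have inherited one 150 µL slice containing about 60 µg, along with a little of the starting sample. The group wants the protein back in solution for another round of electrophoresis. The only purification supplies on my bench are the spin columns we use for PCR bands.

Those columns will do, but the PCR routine would probably strand my protein on the membrane. Release is the weak point, perhaps because hot protein oxidizes and crosslinks. I therefore need DTT in the tube before melting, as adding it at elution cannot make up for leaving it out.

My mixture will be the slice, 1.5 mL of 7.5 M NaI and 0.6 mL of 3.75 M NaCl. This gives 5 M iodide, 1 M chloride and an acceptable 0.4% agarose. For 1% DTT, I need about 23 mg, freshly weighed. I'll adjust to just under pH 5, although that matters more for smaller proteins.

I'll stop heating once the gel dissolves, load in several spins, rinse with absolute ethanol and collect in 0.1% SDS, 20 mM Tris, pH 8. A watery rinse would strip the protein.

How much DTT helps is not firmly established. I'll first put spare starting sample in blank agarose, process it with and without DTT, and compare the eluates against input dilutions on a gel.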